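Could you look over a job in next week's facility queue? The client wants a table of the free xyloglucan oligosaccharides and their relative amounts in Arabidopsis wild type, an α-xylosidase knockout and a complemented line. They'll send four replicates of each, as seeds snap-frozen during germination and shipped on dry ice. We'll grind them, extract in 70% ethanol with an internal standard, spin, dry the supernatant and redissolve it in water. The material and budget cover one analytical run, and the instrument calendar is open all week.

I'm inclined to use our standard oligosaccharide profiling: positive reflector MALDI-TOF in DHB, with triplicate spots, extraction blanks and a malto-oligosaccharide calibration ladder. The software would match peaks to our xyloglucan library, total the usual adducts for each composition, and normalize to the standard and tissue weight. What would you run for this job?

The preparation looks reasonable. Freezing and ethanol should limit enzyme activity, and polymeric xyloglucan will stay in the pellet. Some larger oligosaccharides may stay there too, but that should affect the genotypes similarly. Seed sugars made only of hexoses are distinguishable from pentose-containing xyloglucan fragments by mass.

My concern is what happens to the fragments in the living seed. Without α-xylosidase, they cannot be dismantled normally, so they linger and may be modified, for example by oxidation of the reducing end to an aldonic acid. I can't say how much of that occurs here, but your workflow would conceal it. Oxidation adds 15.995 Da, while replacing sodium with potassium adds 15.974 Da. Sodiated oxidized XXXG would appear at about m/z 1101.33 and potassiated ordinary XXXG at 1101.31, too close for routine reflector TOF to separate. The software would add both to XXXG and produce a convincing but wrong table.

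Even without oxidation, the same overlap confuses potassiated XXFG with sodiated XLLG near m/z 1409.4, and seed extracts contain plenty of potassium. Triplicate spots, blanks and the ladder would not reveal either error, and the complemented line would simply appear rescued. Adding sodium would reduce the ambiguity, but acidic products could still be underrepresented in positive mode, and you have no second run to investigate them.

I would keep the extraction and spend the one run on HILIC LC with high-resolution electrospray MS/MS in negative mode, outsourcing it if necessary. That separates neutral from acidic forms and avoids the sodium and potassium overlap. Extend the search beyond the standard library to oxidized and reduced versions of each composition, and report any confirmed by fragmentation on their own rows. Normalize to the standard and tissue weight as planned, comparing each species across genotypes, since the different forms will not ionize equally.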